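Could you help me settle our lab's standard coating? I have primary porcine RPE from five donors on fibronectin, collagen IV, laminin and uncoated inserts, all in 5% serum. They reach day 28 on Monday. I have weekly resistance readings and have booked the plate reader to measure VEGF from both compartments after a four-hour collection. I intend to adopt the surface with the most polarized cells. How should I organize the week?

A ranking from Monday's VEGF plate could wrongly put the uncoated inserts first. With such a brief collection, well-polarized RPE on a coating can give a flat or inverted basal:apical ratio. Spend the week measuring where the basolateral protein BEST1 sits, and let that decide.

1. On Monday, record resistance, save the media and fix the membranes in 4% paraformaldehyde for 30 minutes. Keep a piece for ZO-1 and actin.
2. Move the rest through 10% and 20% sucrose for 30 minutes each, then leave it in 30% overnight at 4 °C.
3. Embed, cut 10 µm frozen cross-sections, stain BEST1 and nuclei, and image at about 63×.
4. Calculate (summed basolateral fluorescence/basolateral signal area) ÷ (summed apical fluorescence/apical signal area). Correct polarity gives an index above one.
5. Order the surfaces by their mean across donors. If the gaps lie within donor variation, choose by resistance, morphology and culture success.

Before adopting the winner, check for continuous junctions, circumferential actin and few mesenchymal cells. Report VEGF alongside the index, but do not let it overturn the ranking.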